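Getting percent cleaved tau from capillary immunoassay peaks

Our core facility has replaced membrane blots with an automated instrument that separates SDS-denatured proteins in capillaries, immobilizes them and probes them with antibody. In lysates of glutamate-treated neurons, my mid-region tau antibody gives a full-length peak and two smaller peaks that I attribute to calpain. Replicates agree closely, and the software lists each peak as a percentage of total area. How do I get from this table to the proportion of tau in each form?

You need to measure how much signal each form gives per molecule. Your instrument still relies on an antibody, and forms that all retain its epitope can be detected very unequally. Tight replicates and linear peak areas cannot reveal that. The evidence is qualitative and comes from membrane blots of one protein, so the size of any bias here must be measured.

1. Prepare standards by digesting the matching purified tau isoform with 0.01, 0.1, 1 and 10 U/ml calpain. Keep digests rich in each intermediate.

2. Analyze the same digests in the capillaries and on a Coomassie gel. This is the decisive comparison, because an epitope-bearing fragment with a clear band but a tiny peak is being undercounted. Include antibodies against both ends if possible.

3. Identify the bands by mass spectrometry, comparing coverage with intact tau. Match them to peaks across the dose series, since apparent sizes can differ between platforms. Confirm sites by deleting about six surrounding residues.

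4. Using dilutions linear in both methods, calculate n = C/M from stain intensity C and sequence-calculated mass M. Then calculate r = W/n, where W is peak area scaled to the same amount of digest. Dye binding depends on composition, so r is approximate.

5. Add digest to previously denatured neuronal lysate to verify the factors and find each fragment's detection limit. An absent peak is informative only against its own limit.

6. Convert sample areas I using percentage = 100 × (I/r)/Σ(I/r), which covers only the forms tracked. Check that this recovers the stained composition of a fresh digest. If the factors match within error, keep the software's percentages. For a nearly invisible fragment, change antibody or use targeted mass spectrometry of gel slices.

Meanwhile, compare each peak only with itself across treatments. Cutting purified tau also does not establish that calpain is responsible in neurons.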